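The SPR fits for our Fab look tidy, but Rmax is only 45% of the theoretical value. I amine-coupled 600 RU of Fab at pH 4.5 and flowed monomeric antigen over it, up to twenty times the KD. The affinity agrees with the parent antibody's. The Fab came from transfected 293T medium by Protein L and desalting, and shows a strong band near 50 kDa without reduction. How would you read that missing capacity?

I'd read it mainly as the ordinary cost of amine coupling. Random attachment blocks or damages some binding sites, and 45% activity is well within the usual range. With tidy fits and the parent's affinity, your kinetics are probably sound, because inactive ligand lowers Rmax without changing KD. Twenty times KD gives about 95% occupancy at equilibrium, so undersaturation won't explain the gap.

If you need to account for the capacity, these are the causes worth separating:

- Coupling losses are likeliest, particularly with lysines in or near the CDRs. Oriented capture should recover much of the activity.
- Light chain dimers may also contribute. Transfected cells often secrete excess light chain, which Protein L captures and desalting leaves in. The dimer runs near 45 to 50 kDa without reduction, so your band doesn't prove that everything is Fab. Repurifying on CH1 affinity resin removes it, whereas SEC generally won't.
- Some Fab may have been damaged by acid elution. Immediate neutralization and an SEC polish would help.

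The quickest test is to capture about 100 to 200 RU of the same prep on an anti-CH1 surface and repeat the antigen series. Activity of around 80% or more shows that the Fab itself is healthy, while a persistently low value suggests damaged protein. Capture also selects against light chain dimers, so check those separately by intact mass or by mixing the Fab with a twofold molar excess of antigen and running SEC. Nearly complete conversion to complex leaves coupling as the explanation. A reducing gel is less decisive because the two chains often overlap.

Check too that your theoretical Rmax uses one site per roughly 48 kDa Fab, and that the response hasn't fallen with successive regenerations.

If you only need KD and rate constants, keep the data and report the surface activity. Establish the active fraction before using this prep as the analyte or in potency assays, where concentration errors directly affect the result.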